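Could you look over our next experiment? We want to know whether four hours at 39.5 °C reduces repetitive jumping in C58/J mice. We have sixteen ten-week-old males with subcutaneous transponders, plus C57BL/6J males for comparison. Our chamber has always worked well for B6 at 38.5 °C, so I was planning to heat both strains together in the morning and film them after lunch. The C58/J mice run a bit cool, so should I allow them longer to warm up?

Heat the strains separately, and start C58/J at 33.5 °C. Despite their low resting temperature, they hold 39.5 °C in a chamber five degrees cooler than B6 needs. Your shared session would push them over 40 °C.

1. Try 33.5 °C on two or three mice first, since that figure has not been widely replicated. Take readings every five minutes, then at least every twenty once they settle.
2. Should they settle too low, nudge the chamber up by 0.5–1 °C and wait again. Ease off when the hottest gets close to 40 °C.
3. Pull out and cool any mouse showing distress or reading 40.5 °C. Confirm these limits with your vet.
4. Proceed once each mouse stays between 39 and 40 °C all session. Leave B6 at 38.5 °C, and publish both settings.
5. Maintain about 30% humidity, and inject 0.5 ml of saline at zero, two and four hours, unheated controls included.
6. To avoid rebound hypothermia, give twenty minutes each at 32 °C, 28 °C, 23 °C and room temperature. Film after temperatures return to baseline and the burst of grooming ends.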